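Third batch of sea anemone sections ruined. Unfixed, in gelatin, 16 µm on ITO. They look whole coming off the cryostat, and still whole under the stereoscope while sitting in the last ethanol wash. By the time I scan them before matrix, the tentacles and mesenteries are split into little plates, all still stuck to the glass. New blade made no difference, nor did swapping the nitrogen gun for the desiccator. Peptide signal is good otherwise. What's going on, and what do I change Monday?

This looks like drying damage as the last ethanol evaporates. Surface tension pulls the delicate, dehydrated tissue inward while the glass holds it in place, so it splits like mud. The nitrogen gun and desiccator both draw a liquid surface through the tissue, which explains why swapping them did nothing. Confirm it by watching one section dry under the stereoscope.

On Monday, I would keep your washes, since the signal is good, and try critical point drying. Finish with two changes of dry absolute ethanol, about a minute each, and move the slide into the dryer still submerged. It must never dry on the way. Exchange thoroughly into liquid CO2, take it to about 35 to 40 °C and 80 to 90 bar using the facility's programme, and vent slowly. Most electron microscopy units have a dryer, but ring ahead to check that your slides fit, and cut the ITO before mounting if necessary. Keep the dried sections desiccated and start with light matrix passes, because rewetting can undo the benefit.

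Run neighbouring sections with your usual drying, and compare both anatomy and spectra, since the extra solvent exposure could alter peptide recovery. Include some at 10 µm too, as thinner layers are less prone to cracking and that alone may be enough.

If you cannot get a dryer, go from absolute ethanol through two brief changes of hexamethyldisilazane and let it evaporate in a fume hood. It often reduces drying damage, but check for added background and lost signal on spares. The other fallback is to freeze-dry the mounted sections and skip washing, accepting more salt and lipid interference.

Should cracks survive critical point drying, examine a wet section at higher magnification. Fine splits already there would point to solvent shrinkage or ice damage, calling for a more gradual ethanol series or faster freezing respectively. Hold back your best blocks until one test slide comes through intact.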